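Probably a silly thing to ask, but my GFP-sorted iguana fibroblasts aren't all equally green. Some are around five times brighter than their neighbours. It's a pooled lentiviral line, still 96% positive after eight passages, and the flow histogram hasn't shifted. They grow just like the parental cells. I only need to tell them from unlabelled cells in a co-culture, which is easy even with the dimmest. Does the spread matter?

No, the spread doesn't matter for your experiment, and a fivefold range is quite normal for a pooled lentiviral line. Each founding cell integrated the vector in a different place, and some received more than one copy, so their descendants make different amounts of GFP. Cell size and shape add to this, since a flat fibroblast looks dimmer than a compact one.

The things that would matter are loss of expression, a drifting population or poor growth. With 96% still positive after eight passages, an unchanged histogram and growth matching the parental cells, you have no sign of any of them. There's no need to sort again or pick clones.

Go ahead with the co-culture, setting your exposure or gate against unlabelled cells so that the dimmest green cells still count. If you're measuring proportions, remember that about 4% of the labelled line will score as unlabelled. It's also worth freezing a few vials now if you haven't already.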